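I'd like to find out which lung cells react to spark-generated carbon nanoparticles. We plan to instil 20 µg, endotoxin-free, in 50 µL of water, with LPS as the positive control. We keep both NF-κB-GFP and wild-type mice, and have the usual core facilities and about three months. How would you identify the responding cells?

Your positive control is far more powerful than your test stimulus, and that should guide the choice. Any detector has a lower limit, and a control well above it can't tell you whether a modest signal will register. One antibody to the receptor CD16A, for example, clearly recognises its variant on donor immune cells but can give only weak staining on engineered lines carrying that same variant, probably because they display less receptor.

Your LPS lungs would offer the false comfort of those donor cells. Anti-GFP staining can be blank throughout a carbon-inflamed lung, again probably through poor sensitivity, and you would conclude that nothing had reacted.

Let qPCR of purified populations decide. Wild-type mice will do. Use at least four independent preparations each for carbon, vehicle and LPS at 12 hours, with extra macrophage samples at 3 and 6. Sort lavage macrophages away from neutrophils. Obtain epithelium from dispase digests by removing CD45-positive cells and fibroblasts. Measure Cxcl1, Cxcl5, Tnf, Il1b and Nfkbia, and call a population responsive when several rise consistently above vehicle.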